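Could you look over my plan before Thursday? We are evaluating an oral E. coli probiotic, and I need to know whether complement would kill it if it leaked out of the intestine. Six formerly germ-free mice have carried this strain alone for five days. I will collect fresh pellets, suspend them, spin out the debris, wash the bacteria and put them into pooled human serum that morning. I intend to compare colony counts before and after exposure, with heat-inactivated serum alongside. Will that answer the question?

A bacterium's sensitivity to serum reflects the conditions in which it last grew. That causes trouble when a broth culture stands in for intestinal cells, because E. coli killed after growth in LB can multiply in serum after growth in glucose minimal medium. Your cells last grew in the intestine and reach the serum without being cultured. You already have the material that would be used to settle such a disagreement, so proceed as planned.

1. Process each mouse's pellets separately and promptly. Suspend them in PBS, remove debris with a slow spin, and collect the bacteria from the supernatant.
2. Wash twice and dilute to roughly 10⁶ CFU/mL in PBS with calcium and magnesium. Fecal particles distort optical density, so estimate the dilution from a microscope count and rely on the starting plates for the true number.
3. Divide one serum pool in two, and inactivate one portion at 56°C for 30 minutes.
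4. Combine one volume of bacteria with nine volumes of each serum at 37°C. Include verified sensitive and resistant controls to show that the pool is working.
5. Plate dilutions at zero, one and three hours. Growing colonies at this stage is harmless to the result, since the exposure has already ended.
6. Divide each later count by its starting count to obtain F. Report the full value even when it exceeds one, because that indicates replication. Values below one indicate killing.
7. Calculate log₁₀(F in inactivated serum/F in normal serum) to estimate the effect of complement. Repeat with fresh pellets on other days, and report each animal.

If counts fall only in normal serum, you can conclude that complement kills these gut-derived cells. State that the mice had no competing microbiota. If counts rise, you have identified a hazard, though you have not shown that the strain leaves the gut or causes disease.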